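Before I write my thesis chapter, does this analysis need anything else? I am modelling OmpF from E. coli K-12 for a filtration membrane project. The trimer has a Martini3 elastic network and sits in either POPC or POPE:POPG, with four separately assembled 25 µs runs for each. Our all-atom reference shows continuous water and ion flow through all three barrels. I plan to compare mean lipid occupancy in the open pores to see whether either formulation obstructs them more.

Your plan is sound. The case that needs extra simulations is a pore that loses its water atomistically but keeps it in the coarse-grained model, perhaps because the network prevents the lining from rearranging. There you would run every formulation with and without pore water, since hydration can determine both the amount of lipid and whether formulations differ. Your reference shows water running through every barrel in the state you are studying. Forcing those barrels dry would model something irrelevant to your filter.

Define the same region in each barrel and tally water, headgroup beads, tail beads and individual lipids. Average the three barrels within each run, because they share a protein and a membrane, and use the four run means for each formulation's error bar. As a routine check, four times the water bead count should roughly match your all-atom water count.

Then report the difference with its confidence interval. If you find only stray headgroups, describe them as visits, since they do not demonstrate obstruction. You would need pure POPE only if you wanted to credit a difference to charge.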